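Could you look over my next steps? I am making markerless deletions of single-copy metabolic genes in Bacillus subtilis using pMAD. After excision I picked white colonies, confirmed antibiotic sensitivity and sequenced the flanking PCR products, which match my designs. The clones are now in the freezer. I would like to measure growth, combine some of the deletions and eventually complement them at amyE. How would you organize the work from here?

Before measuring growth, establish that each gene has left the genome altogether. Your sequences show that it has left its original position, and your plates show that the vector markers are gone. Neither would reveal a copy acquired at another locus during construction, and that can occur even with a single-copy starting gene. Should the copy be expressed, you could underestimate the growth defect or miss it completely.

Here is the order I would follow.

1. Streak out several independent candidates per gene and make DNA from purified colonies. Consider the freezer stocks unconfirmed for now.
2. Make sure your flanking primers sit beyond the homology arms, and repeat that PCR if they do not.
3. Verify plasmid loss with a backbone PCR.
4. Most importantly, run a PCR whose two primers both bind within the DNA you deleted. Stay clear of the arms, leftover coding ends and anything shared with a paralog. This pair will find its target at any chromosomal position.
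5. Alongside it, run the parent, which must be positive, and a no-template reaction, which must be negative. Show that the same candidate DNA supports amplification of an unrelated locus.
6. Take clones forward to growth assays when the internal band is missing and the controls work. A band may come from a relocated copy, a mixture or contamination, so restreak and try fresh DNA. Throw out any clone that remains positive.
7. As you combine deletions, repeat these checks at each step, then recheck every deletion at the end.
8. After integration at amyE, check insert size, backbone absence and the nearby ldh locus by PCR. Roughly 250 base pairs can be lost there with pDR111, and possibly with its relatives.

Your clones may well be fine. Support for relocated copies is limited, and it does not tell us how often they form, how they arise or whether they are expressed. Bear in mind that step 4 speaks only for the piece it amplifies. You can skip it if you already have sufficiently deep whole-genome data with no reads from the deleted region.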